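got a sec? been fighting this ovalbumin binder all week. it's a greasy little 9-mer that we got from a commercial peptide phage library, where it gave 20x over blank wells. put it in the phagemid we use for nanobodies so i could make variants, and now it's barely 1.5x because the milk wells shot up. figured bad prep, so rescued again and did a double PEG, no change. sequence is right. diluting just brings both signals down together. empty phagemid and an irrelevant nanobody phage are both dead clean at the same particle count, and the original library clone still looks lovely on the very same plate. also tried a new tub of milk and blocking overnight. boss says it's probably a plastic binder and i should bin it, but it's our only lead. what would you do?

I'd keep it and shorten the linker. A plastic binder should light up the blanks in the original phage too, and yours doesn't.

Commercial libraries usually put the peptide at the very N terminus of p3, followed by a short spacer. Nanobody vectors often leave about 25 residues of tags and spacers before p3, and a selective but greasy peptide can stick to blocked wells on such a linker. Your clean controls can't exclude that, since neither carries the peptide and linker together. The mechanism is uncertain, but it's my best bet and easy to test.

Rebuild as signal peptide, your 9-mer, three alanines, then p3, removing the tags and any intervening amber codon by inverse PCR. Keep the library's exact N terminus and any flanking cysteines. Compare long and short versions in matched dilution series on ovalbumin and milk-only wells, with peptide-free phage for both, detecting with anti-M13. If background falls and ovalbumin binding stays, make your variants in the short vector. If binding is lost, try the library's own spacer.

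Second, the new fusion may be sticking to milk itself, which a fresh tub wouldn't fix. If background remains, run it beside the original clone, with and without ovalbumin, blocked with milk, BSA or a protein-free blocker, and include bare wells. Use 0.05 to 0.1% Tween in the diluent and washes. If only milk is high, switch blocker.

Valency may contribute too, since you've probably gone from up to five copies to one or none. That would weaken specific binding but doesn't explain higher blanks, so I'd try a p3-deficient helper such as Hyperphage (which needs a full-length p3 fusion) only after fixing the background.

To settle it with your boss, preincubate the original clone with soluble ovalbumin, titrating up to about 1 mg/mL, with an unrelated protein alongside. Selective competition is good evidence of a real binder. No competition could mean it only recognizes adsorbed ovalbumin, which you'd want to know before making variants.

If rebuilding doesn't rescue it, make the variants in the original phage vector, where it already works. Start with an alanine scan to find which greasy residues you can swap out.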